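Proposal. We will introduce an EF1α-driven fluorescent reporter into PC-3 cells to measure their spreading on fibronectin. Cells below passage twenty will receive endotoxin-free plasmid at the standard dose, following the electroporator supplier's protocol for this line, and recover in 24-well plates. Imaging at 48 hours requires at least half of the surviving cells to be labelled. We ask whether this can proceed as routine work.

Review. I looked twice at the adoption of a standard treatment strength, since an ordinary amount can be too much for sensitive material. The detergent normally used to isolate nuclei can wreck those of frozen shrimp digestive gland, probably because thawing has already exposed them.

PC-3 has a comparable weakness during lipofection. A standard microgram of plasmid labels fewer than half the cells, and a tenth of that with unchanged lipid does much better, probably because it stirs less antiviral defence. To threaten this project, such suppression would have to be strong under the chosen delivery method.

The authors, however, will electroporate. In PC-3 that route induces a weaker immune response and labels roughly nine cells in ten, comfortably above their requirement. I recommend proceeding at the stated dose.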